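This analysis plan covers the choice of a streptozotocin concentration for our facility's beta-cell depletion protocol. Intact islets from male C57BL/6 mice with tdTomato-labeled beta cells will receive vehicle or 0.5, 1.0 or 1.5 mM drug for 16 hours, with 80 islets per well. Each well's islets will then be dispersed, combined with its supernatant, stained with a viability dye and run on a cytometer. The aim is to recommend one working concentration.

We will not simply choose the greatest beta-cell loss, because GLUT2-dependent uptake does not ensure that neighboring cells survive. We anticipate selective depletion near 1 mM and almost complete death of both populations at 1.5 mM, although these single-laboratory expectations need local confirmation. After excluding debris, we will compute the following for beta and non-beta cells separately:

Relative survival = (living cells of that type / all living and dead cells) in treatment ÷ the same fraction in vehicle.

Beads will check that recovery is comparable. A concentration qualifies if beta survival declines and non-beta survival remains close to one. If both decline, we will go lower.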